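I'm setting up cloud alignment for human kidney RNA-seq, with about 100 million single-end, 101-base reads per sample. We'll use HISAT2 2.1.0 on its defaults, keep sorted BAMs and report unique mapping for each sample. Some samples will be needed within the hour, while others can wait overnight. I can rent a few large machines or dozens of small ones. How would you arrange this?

Your two deadlines invite dividing urgent samples more finely than the rest. That is harmless only if each record is handled independently. Where earlier records inform later decisions, every worker develops its own view of the data, and the merged answer depends on how many workers there were.

HISAT2 workers each keep their own record of discovered splice sites. The consequence is hard to guess: more workers give more unique reads, probably because each knows fewer junctions through which a read could align elsewhere. Your rush samples would look slightly better than the overnight ones.

That apparent gain comes from multimapped reads being called unique. As a rough guide from limited evidence, 8 to 32 single-end chunks add 0.5–1% to unique reads and remove about 2.5–4% of secondary alignments, while alignment rate barely stirs.

Rent the large machines. Find the smallest number of multithreaded processes that meets the urgent deadline, and use it for every sample, counting processes rather than machines. Validate it against one unsplit sample by comparing unique reads, secondary alignments and mismatch rates. Investigate before going live if the shifts are reversed or much larger than those above.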